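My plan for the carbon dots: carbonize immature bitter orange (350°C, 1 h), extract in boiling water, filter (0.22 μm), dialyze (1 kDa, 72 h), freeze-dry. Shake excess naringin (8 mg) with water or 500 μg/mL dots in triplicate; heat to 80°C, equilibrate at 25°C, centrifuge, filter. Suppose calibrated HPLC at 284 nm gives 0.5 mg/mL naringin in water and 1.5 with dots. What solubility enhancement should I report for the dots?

My detector responds to anything absorbing at 284 nm at naringin's retention time. Bitter orange contains naringin, and the dots absorb ultraviolet light, so could they supply the signal themselves? Charring and three days of dialysis should leave little free flavonoid, and chromatography should separate most dot absorbance. Even if the dots were pure naringin, they would add only 0.5 mg/mL, half the observed increase. With no effect on the added naringin, I would expect about 0.5 mg/mL in both tubes.

Next I wonder about the heating, since naringin dissolves far better hot and could remain supersaturated. The water control had the same treatment and returned to roughly its expected room-temperature solubility, which argues against inadequate equilibration in general. The dots could still slow crystallisation, so I would check a later time point, with solid remaining, before claiming a thermodynamic value. HPLC also counts dot-bound naringin that passes the filter, but that is part of what solubilisation by a carrier means.

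I would report a threefold enhancement in apparent aqueous solubility, from 0.5 to 1.5 mg/mL at 25°C with 500 μg/mL dots, stating the heating step and equilibration time.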